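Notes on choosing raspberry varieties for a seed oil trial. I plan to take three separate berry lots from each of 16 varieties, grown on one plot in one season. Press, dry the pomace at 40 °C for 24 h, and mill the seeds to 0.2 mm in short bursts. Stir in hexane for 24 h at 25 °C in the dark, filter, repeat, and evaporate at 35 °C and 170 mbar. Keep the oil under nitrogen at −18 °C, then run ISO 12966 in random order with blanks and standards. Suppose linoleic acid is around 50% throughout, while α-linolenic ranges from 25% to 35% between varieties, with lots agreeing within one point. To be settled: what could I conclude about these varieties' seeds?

The comparison rests on a ten-point spread in α-linolenic acid against about one point of variation among lots. A procedural error would have to differ between varieties by several points, and repeat across their lots, to produce that pattern.

Extraction is one candidate, because standards do not pass through the seed matrix and varieties may differ in seed hardness or oil recovery. Those differences need not cancel for yield. For composition, however, hexane would have to favour particular fatty acids, whereas these mostly occur together in mixed triacylglycerols that all dissolve readily. Fine milling and two long extractions leave little room for selectivity. Poorly recovered membrane lipids are too small a share of the total to explain ten points.

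Oxidation might also fail to cancel, since α-linolenic acid is the most vulnerable component and antioxidant content can vary by variety. Turning 35% into 25% would require destroying more than a third of it, allowing for renormalisation. That is implausible with intact seeds dried at 40 °C, brief milling, dark extraction, gentle evaporation and cold storage under nitrogen, particularly in a tocopherol-rich oil. Any chromatographic response bias is shared by the samples and checked by the standards, while random order guards against drift.

The supported conclusion is that these varieties, on this plot in this season, really differ in seed oil composition. All are rich in linoleic acid, while α-linolenic acid makes up 25% to 35% of the fatty acids, giving a linoleic to α-linolenic ratio from about 2.0 to 1.4. Varieties near 35% are the ones to shortlist for an omega-3-rich oil, although those within a point or so of each other should be treated as tied. The percentages do not establish oil yield per gram of seed, or whether the ranking holds at other sites and in other seasons.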